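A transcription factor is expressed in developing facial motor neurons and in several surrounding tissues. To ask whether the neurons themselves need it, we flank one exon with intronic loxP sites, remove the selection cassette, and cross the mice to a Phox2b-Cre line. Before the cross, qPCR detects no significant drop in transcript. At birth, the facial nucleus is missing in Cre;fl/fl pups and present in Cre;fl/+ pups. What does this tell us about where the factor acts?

The natural first step is to subtract neuron counts: D = N(Cre;fl/+) − N(Cre;fl/fl). But mutants inherit two modified alleles everywhere before Cre acts locally. Adding and subtracting Cre-negative homozygotes separates these events:

D = [N(Cre;fl/+) − N(fl/fl)] + [N(fl/fl) − N(Cre;fl/fl)].

With normal controls, the first bracket measures insertion damage, and only the second measures local deletion. The first can account for everything, since introns hold functional elements and an amplicon does not prove translation. So count neurons in Cre-negative homozygotes and stain for the factor before the nucleus disappears. If the second bracket is zero, the site of action remains unproven.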